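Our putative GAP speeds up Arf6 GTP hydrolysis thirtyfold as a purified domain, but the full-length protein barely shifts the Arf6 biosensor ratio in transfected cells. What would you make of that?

I'd suspect the full-length protein is autoinhibited or isn't reaching Arf6, both common among Arf GAPs. The quickest test is to compare full-length protein, the isolated domain and a plasma-membrane-targeted domain in cells, alongside a catalytic arginine mutant and a known Arf6 GAP such as ACAP1.

1. If the isolated domain works but full length doesn't at similar expression, autoinhibition is likeliest. Truncate the flanking regions to map it, and assay purified full-length protein on phosphoinositide-containing liposomes with myristoylated Arf6, since lipids may release it.
2. If only the targeted domain works, recruitment is limiting. Check colocalisation with the sensor, move the tag to the other end, and try EGF stimulation or membrane targeting of the full-length protein.
3. If the known GAP also fails, the assay is the problem. The sensor may already be mostly GDP-bound. Trypsinising can do this to some GTPase sensors, so if you read suspensions, check whether attached cells leave more room above an inactive sensor mutant, and use them if so. Otherwise, raise the baseline with a little ARNO or EFA6. Reduce sensor DNA, and image the cells, since averaging hides local changes.
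4. If the known GAP works but none of your constructs does, Arf6 may not be the cellular substrate. Confirm intact expression by western, then compare Arf1 and Arf5 in vitro.

As an independent fallback, knock down the endogenous protein and measure Arf6-GTP by GGA3 pull-down. That can reveal a role that overexpression misses when a required partner is limiting.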